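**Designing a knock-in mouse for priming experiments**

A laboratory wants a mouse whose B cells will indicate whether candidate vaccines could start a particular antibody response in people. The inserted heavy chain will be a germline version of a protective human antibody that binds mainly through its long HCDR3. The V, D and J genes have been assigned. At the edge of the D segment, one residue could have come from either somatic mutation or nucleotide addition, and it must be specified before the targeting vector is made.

The usual approach is to pick the mature or the D-encoded residue by alignment, but this at best recovers one donor's recombination event. The mouse must represent vaccine recipients, who make their own junctions, often with other residues. Retaining the mature residue may also flatter weak immunogens.

Instead, consult deep heavy-chain repertoires from several unexposed people. Revert the clearly templated D and J residues, and write an amino acid pattern from the D motif to the anchored end of HCDR3. Preserve the spacing, make the doubtful position a wildcard, allow germline or mature residues at mutated D positions, and leave the V-D junction free. Search the antibody's own HCDR3 length first, widening if matches are scarce.

Counting each clonotype once per donor, divide each amino acid's count by all matches. Encode the most frequent, even if it is neither original candidate and may weaken binding. Check that it recurs across donors and survives omitting any one, and report sparse or close counts as uncertain.

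Support comes from one position in one antibody, so also test promising vaccines against varied natural junctions.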